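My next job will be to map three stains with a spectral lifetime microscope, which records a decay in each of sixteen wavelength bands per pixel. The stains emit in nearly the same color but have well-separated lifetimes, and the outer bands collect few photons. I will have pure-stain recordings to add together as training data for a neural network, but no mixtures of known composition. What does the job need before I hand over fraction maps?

Good scores on sums won't tell me about real pixels. Scaling each matrix as a whole can hide a minor component, probably because the spectral intensity pattern misleads the network. That is known from elastin and flavin solutions on one spectrometer, so here it is a risk, and the fix is unproven.

I'll sum the references first, drop dim bands, and scale each remaining decay to 1, treating pixels identically and watching for amplified noise. I'll cross-check with brightness-corrected lifetime phasors and report the maps as unvalidated until I can score known real mixtures.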